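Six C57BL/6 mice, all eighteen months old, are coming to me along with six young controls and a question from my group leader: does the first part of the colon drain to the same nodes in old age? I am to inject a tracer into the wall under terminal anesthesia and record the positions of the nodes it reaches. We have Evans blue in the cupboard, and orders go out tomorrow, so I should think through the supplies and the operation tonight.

The customary choice would be that Evans blue at 2%, and it would smear the very boundaries I need. From the mouse subserosa it travels so widely over bowel, lymphatics and nodes that I couldn't say which node belongs to my site. Chicago blue has the same fault.

Nor can I grab any black bottle. Pelikan India ink and graphite sit where they are placed, with no visible drainage. AMI black Chinese calligraphy ink both holds its place and gets to the node in seconds, from duodenum to descending colon in this strain. I'm relying on a descriptive comparison with only one example of each material, which is good reason to buy precisely that product. I'll begin with it straight from the bottle.

On the day, I'll induce isoflurane anesthesia and give buprenorphine (0.1 mg/kg) and carprofen (5 mg/kg) under the skin. I'll shave, sterilize and make a midline opening of 3 cm at most. The intestine and nodes go onto wet cloth, with a timer reminding me to moisten them every 2–5 minutes.

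With the microscope at 6×, I'll support the proximal colon lightly, bring a 29G needle in level with the surface, bevel up, and inject 10 µl subserosally. I want a small blister, which tells me I haven't gone into the lumen. No blister means injecting again. Should a good blister spread or fail to drain, I'll put 10 µl into the ileal subserosa, where within a minute only the caecal-end node of the four similar-sized mesenteric nodes should darken. Failure there would call for another dilution or product.

Otherwise I simply trace the black vessels to their one or two nodes, take the picture and euthanize the mouse without waking it.

Tomorrow I'll order the AMI ink, and all twelve mice will get 10 µl and a photograph at 1 minute.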